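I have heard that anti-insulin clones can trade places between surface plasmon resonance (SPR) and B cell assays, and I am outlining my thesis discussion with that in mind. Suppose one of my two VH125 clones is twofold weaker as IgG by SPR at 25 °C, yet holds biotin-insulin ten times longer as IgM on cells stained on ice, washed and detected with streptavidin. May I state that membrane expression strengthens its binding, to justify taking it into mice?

Your comparison changes isotype, temperature and detection along with the membrane setting, so it cannot single out any of them. Such reversals do happen, but their cause is unknown. Membrane expression may strengthen some clones' binding. Alternatively, cold staining, washing and multivalent streptavidin may favor slow dissociation, and SPR may not resolve a twofold gap.

Should your data come out that way, you could write: "The clone with lower apparent affinity by SPR retained insulin longer on cells, possibly because of receptor format or assay conditions." Support this with cells gated to equal receptor levels using a Fab, and with half-lives (0.693/koff) from exponential decay in excess unlabeled insulin.

You do not need a mechanism to justify your choice. Ranking close clones on cells is the best bet, and capture in animals fits it, though across different mouse models, so it is not proven superior. Before predicting capture, titrate mouse insulin at 37 °C from 0.1 nM to 10 µM. Advance the clone that leads below 1 nM, and present the membrane explanation as a possibility.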